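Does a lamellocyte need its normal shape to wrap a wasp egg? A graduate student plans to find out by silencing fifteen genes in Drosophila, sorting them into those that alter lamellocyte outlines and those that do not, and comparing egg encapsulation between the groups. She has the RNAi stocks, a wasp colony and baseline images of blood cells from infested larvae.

**1. Choosing the driver matters most. Which should she use, and why?**

She should use Tep4-Gal4 (Bloomington 76750). Usually associated with prohemocytes, it also acts in lamellocytes, and more strongly than atilla-Gal4. Both atilla-Gal4 and msnF9-Gal4 switch on only as the cells differentiate, so leftover protein could put a true shape gene in her unchanged group and blur the final comparison. HmlΔ-Gal4 is inactive in lamellocytes. Hemese-Gal4 also acts in plasmatocytes, which would make a failed capsule hard to attribute.

**2. How should she sort the genes?**

She crosses the driver, ideally carrying UAS-Lifeact-GFP, to at least two lines per gene at 25°C. Luciferase RNAi supplies the baseline, and frl, Rac2 or Cdc42 RNAi supplies a stellate positive control. WAVE and Arp2/3 are unsuitable because their loss changes plasmatocyte shape but spares that of lamellocytes.

She bleeds infested third instars, leaving out prepupae, whose lamellocytes are bigger and longer. Cells settle for an hour on glass coated with 0.5 mg/ml concanavalin A before fixation and staining with phalloidin and anti-Atilla. She records area and circularity, calculated as 4π × area / perimeter². Dorsal ruffles get their own count, since they can increase with no change in outline.

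**3. What must she verify before linking shape to defense?**

Wherever antibodies exist, she should see the target mostly gone from lamellocytes but present in plasmatocytes on the same slide. Only Frl and WAVE have been shown to be depleted this way, so unverified negatives should stay out of the unchanged group. Atilla and GFP signals should match the controls.

She must also count lamellocytes. Knockdown in progenitors could reduce their production and weaken capsules regardless of shape, so a drop calls for retesting with a later driver. She can then assay encapsulation directly, because an abnormal outline alone does not establish an immune defect.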